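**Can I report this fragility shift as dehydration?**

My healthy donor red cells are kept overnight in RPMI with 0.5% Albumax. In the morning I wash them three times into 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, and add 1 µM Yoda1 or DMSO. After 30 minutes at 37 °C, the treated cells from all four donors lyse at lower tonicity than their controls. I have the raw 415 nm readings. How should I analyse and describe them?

**Best answer**

Compare each donor's treated midpoint with that donor's DMSO midpoint, and read a decrease as dehydration in the ordinary way. Your 30-minute samples are suitable for this.

I would question such an early shift if the drug had been applied in RPMI/Albumax, where 1 µM Yoda1 needs about 6 hours to produce detectable water loss. However, you washed that medium away before dosing. The exposure took place in saline with 2 mM calcium, where a response within half an hour is expected, so you have no need to add overnight samples.

Here is how to work through the data.

1. Confirm that paired samples were handled alike. A standard procedure is 10 µL of suspension in 250 µL of each hypotonic solution for 5 minutes, followed by centrifugation and reading of the supernatant.
2. Subtract the blank and express each absorbance as a percentage of that sample's complete lysis value.
3. Fit a four-parameter sigmoid against tonicity for every donor and condition, checking that your dilutions cover both plateaus. The midpoint is C50.
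4. Compute ΔC50 = C50(Yoda1) − C50(DMSO) for each donor. Negative values mean that the treated cells needed a more dilute solution to burst.
5. Plot the four differences with their mean and confidence interval. Average any replicate wells first, because the donor is your independent unit.

You can write that Yoda1 reduced osmotic fragility within 30 minutes, consistent with dehydration. The usual explanation is that calcium enters through PIEZO1 and opens Gardos channels, so that potassium leaves and water follows. State the treatment buffer, dose and temperature in the legend. If you also want the amount of water lost, weigh pellets before and after drying and correct for trapped buffer.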